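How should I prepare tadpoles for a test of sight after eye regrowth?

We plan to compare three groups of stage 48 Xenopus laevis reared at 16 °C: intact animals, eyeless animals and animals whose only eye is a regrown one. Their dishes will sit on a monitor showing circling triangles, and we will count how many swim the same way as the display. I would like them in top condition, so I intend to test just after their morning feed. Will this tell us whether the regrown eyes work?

Best answer: Change the feeding, and give them no food for the 24 hours before the test. Satiated tadpoles at this stage often swim too little in this assay for a direction to be scored, and an animal that sits still tells you nothing about its eye. This comes from working with the assay, without a controlled comparison behind it, so satiety itself is only a possible cause. The one-day fast does work at your stage and temperature, though it isn't proven to be essential or the ideal length.

The procedure goes as follows.

1. Move all three groups into food-free medium 24 hours ahead. Treat them identically, or a difference in feeding will be mixed up with the difference in eyes.
2. Put three to five tadpoles in a 15 cm dish of 0.1× Marc's Modified Ringer's solution, and set it on the monitor.
3. Show clusters of triangles circling the outer part of the dish at 18 degrees per second.
4. After 15 minutes, record each animal as clockwise, counterclockwise or other. The last category covers those that are motionless, crossing the center or colliding.
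5. Reverse the rotation, wait another 15 minutes and score again.
6. Work out the fraction swimming with the pattern in each phase, and average the two. Repeat with several dishes per group.

Expect about four in five sighted animals to go with the triangles. Roughly two in five blind ones will be heading that way too, so a score near 40% in your regrowth group would be no evidence of sight. Equally, don't count a motionless animal as blind.

If you later train these tadpoles to avoid red light paired with shock, feed them directly beforehand and leave food in the arenas, because experience there is that hungry animals fail to learn. For the triangles, remove the food a day early and judge the regrown eyes against your eyeless group.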